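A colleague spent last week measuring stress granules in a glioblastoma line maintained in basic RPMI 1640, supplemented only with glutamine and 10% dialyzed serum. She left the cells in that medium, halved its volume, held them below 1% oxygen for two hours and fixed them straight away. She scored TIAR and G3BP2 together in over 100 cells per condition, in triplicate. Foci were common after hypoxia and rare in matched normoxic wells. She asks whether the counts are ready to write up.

The counts can be written up as they stand. Leaving cells in growth medium becomes a concern when that medium supplies sodium pyruvate, as Neurobasal, DMEM/F12 and many DMEM recipes do. Pyruvate can prevent the granule response to acute hypoxia, and a low count may then reflect the medium more than the cells' capacity. In those circumstances, one would move the cultures to a pyruvate-free formulation about an hour before exposure.

Basic RPMI 1640 has no pyruvate, however, and neither glutamine nor dialyzed serum provides a meaningful amount. Her straightforward approach was therefore appropriate, and there is no reason to repeat it with a medium switch.

The remaining handling is also sound. Prompt fixation caught the granules before returning oxygen could dissolve them, the two markers support their identity, and the quiet normoxic wells argue against stress from handling. She should report the percentage of cells with double-positive cytoplasmic foci and the number per positive cell, showing the variation among replicates. Her methods should state the medium, oxygen level and exposure time.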